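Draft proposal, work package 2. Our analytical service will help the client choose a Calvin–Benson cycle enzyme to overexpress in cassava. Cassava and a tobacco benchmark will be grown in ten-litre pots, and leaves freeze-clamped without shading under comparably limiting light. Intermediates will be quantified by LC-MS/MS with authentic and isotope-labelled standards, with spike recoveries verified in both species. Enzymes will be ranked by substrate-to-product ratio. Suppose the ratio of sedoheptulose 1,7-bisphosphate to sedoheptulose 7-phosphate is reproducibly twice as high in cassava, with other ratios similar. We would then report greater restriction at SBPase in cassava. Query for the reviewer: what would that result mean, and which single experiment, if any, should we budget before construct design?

A doubled ratio could reflect slower SBPase, but I first need to know that it describes what the enzyme sees. Labelled standards and verified recoveries deal with ion suppression and extraction losses. Unshaded freeze-clamping protects pools that change within seconds, comparable light limitation makes unequal activation by the lighting less likely, and ten-litre pots should not seriously restrict young plants.

At a fixation rate of around 10 µmol per square metre per second, SBPase carries roughly 3 in the same units. If its substrate and product pools are a few to a few tens of µmol per square metre, they turn over in seconds. These working pools are tiny, so a small amount held elsewhere could rival them. Whole-leaf extraction merges the stroma with cytosol, vacuoles and non-photosynthetic cells. If half of cassava's bisphosphate were outside the active cycle, I would see exactly this doubling with identical stromal ratios. Extra inactive monophosphate in tobacco could do the same.

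Would anything already planned expose that? Inactive material is chemically identical, so standards would not, and a stable species difference would replicate well. Similar ratios elsewhere argue against a general sampling fault but leave a compound-specific pool possible. An enzyme assay would measure capacity without telling me which molecules participate.

Turnover separates them. With labelled carbon dioxide, active intermediates should lose most of their wholly unlabelled form within minutes, whereas a disconnected pool should persist. Even a corrected ratio would not establish flux control, particularly when light is limiting, but labelling tests our only evidence for this target at far less cost than cassava transformation.

I would report the doubling as a whole-leaf difference that does not yet demonstrate greater SBPase restriction. Inactive pools are a real risk, though I cannot say they are present. Before construct design, I would budget one ¹³CO₂ labelling time course in both species under the same light, extending to about an hour, and recalculate the ratios from the pools that label. SBPase remains our candidate only if the difference survives.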